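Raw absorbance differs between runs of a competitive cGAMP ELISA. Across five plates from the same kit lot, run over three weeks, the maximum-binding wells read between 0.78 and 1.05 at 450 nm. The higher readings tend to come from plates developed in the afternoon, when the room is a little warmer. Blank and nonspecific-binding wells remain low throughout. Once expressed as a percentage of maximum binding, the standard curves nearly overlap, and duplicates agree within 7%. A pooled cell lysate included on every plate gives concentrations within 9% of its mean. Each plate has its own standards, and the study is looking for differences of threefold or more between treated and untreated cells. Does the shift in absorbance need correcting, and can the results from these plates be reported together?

No further correction is needed, and you can report the five plates together. Maximum-binding readings of 0.78 to 1.05 are ordinary variation between runs, and the afternoon pattern fits faster color development in a warmer room.

That change affects standards and samples alike, so reading each plate against its own curve already accounts for it. Your overlapping normalized curves, low backgrounds and close duplicates all support this. The pooled lysate is the best evidence, since agreement within 9% is comfortably inside the 15 to 20% usually accepted between immunoassay runs and tiny beside a threefold effect.

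For the analysis and report, I would do the following:

1. Subtract each plate's nonspecific-binding signal, calculate percentage of maximum binding, and fit its standards with a four-parameter logistic curve. Combine the resulting concentrations without rescaling to the pooled lysate, which would add that control's measurement error.

2. Use readings within the kit's reliable range, typically about 20 to 80% of maximum binding. Dilute and repeat samples that are too concentrated. If untreated samples fall below the quantification limit, report the fold change as a minimum.

3. Correct for dilution and normalize to protein content or cell number. Average the duplicate wells and use independent experiments as your replicates, ideally analyzing log concentrations because you are comparing fold changes.

4. State in the methods that five plates from one lot were used, each with its own standards, and give the pooled lysate's coefficient of variation as your between-plate precision.

For future plates, keep including the pooled lysate from single-use aliquots, and put treated samples on the same plate as their untreated controls. A sensible rule is to repeat a plate if the pool falls more than 20% from its established mean. None of these five comes close, so go ahead with the analysis.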